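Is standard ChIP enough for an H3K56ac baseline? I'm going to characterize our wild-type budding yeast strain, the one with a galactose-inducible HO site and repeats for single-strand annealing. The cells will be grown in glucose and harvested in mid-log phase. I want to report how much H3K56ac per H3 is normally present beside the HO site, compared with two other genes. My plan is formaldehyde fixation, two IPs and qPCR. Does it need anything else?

Standard ChIP is right for this.

People need an extra treatment in this strain when they induce a break and try to catch new H3K56ac arriving during repair. Sirtuin deacetylation keeps the mark from accumulating there, so they run closely sampled cultures with and without nicotinamide. Your cells stay in glucose, where HO is repressed, and you want the amount present in unperturbed cells. Normal deacetylation is part of what sets that amount. Inhibiting it could change the very level you want to report.

Here is how I'd do it.

1. Grow at least three independent cultures in the same medium and harvest them at matching densities. H3K56ac varies over the cell cycle, so keep growth conditions consistent.

2. Fix with formaldehyde, quench, lyse and shear, treating every sample alike. Check that fragment sizes are comparable.

3. Set aside an input aliquot. Divide the remaining chromatin between the H3K56ac IP, the total H3 IP and a control without antibody. Use an H3K56ac antibody whose specificity has been checked, for example against a K56R strain.

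4. Wash, elute, reverse the crosslinks and purify the DNA.

5. Run qPCR for the region beside the HO site and for your two comparison genes. Check primer efficiencies, and make sure that both IPs are well above background.

6. Correct for the fraction of chromatin kept as input, then calculate (H3K56ac IP/input)/(H3 IP/input) at each locus. Dividing by H3 stops a difference in histone occupancy from passing for a difference in acetylation.

7. Show the individual cultures along with the mean. Treat the ratio as a relative measure, since the two antibodies differ in efficiency and it is not a percentage of histones acetylated.

If a locus comes out low with those controls in order, report it as low in growing cells. Run your protocol as planned, with no inhibitor.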